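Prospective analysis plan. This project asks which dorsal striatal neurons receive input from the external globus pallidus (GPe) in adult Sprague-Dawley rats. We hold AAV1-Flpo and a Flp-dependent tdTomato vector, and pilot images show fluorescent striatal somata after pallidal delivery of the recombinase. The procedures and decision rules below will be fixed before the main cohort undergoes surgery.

AAV1 moves in both directions, so fluorescence alone cannot identify recipients. Nor does the massive striatal projection to GPe imply mostly retrograde labeling, as the conditions below appear to label mainly recipients. Reports from other laboratories are mixed, so anyone following this plan should verify direction. The decisive contrast is that GPe boutons are about five times denser in matrix than in striosomes, while GPe-projecting neurons are evenly distributed.

1. We will deliver AAV1-Flpo at 7 × 10^12 vg/mL to GPe, 1.3 mm behind bregma, 2.9 mm lateral and 5.4 mm below the cortical surface.
2. One week later, we will inject the reporter 1.5 mm anterior, 3.8 mm lateral and 3.6 mm deep, then wait more than two weeks.
3. Retrograde controls will receive 5% FluoroGold at the GPe site at least four days before perfusion.
4. GPe axons will be labeled separately. Boutons must contain VGAT rather than VGluT1 or VGluT2, since motor cortical and thalamic axons share their matrix preference.
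5. Mu-opioid receptor staining will define striosomes, each paired with adjacent matrix of equal area inside the reporter's spread.
6. We will calculate matrix/(matrix + striosome) per rat. A viral fraction near the tracer's, expected around one half, will suggest retrograde labeling. A strong shift toward the bouton pattern will support transsynaptic labeling. Indistinguishable references will make the test uninformative.
7. Treating all labeled striosomal cells as retrograde, we will estimate maximum contamination as (1 − viral fraction)/(1 − tracer fraction). This presumes similar retrograde sampling by virus and tracer, and equal reporter performance in both compartments.
8. We will check for viral matrix preference by confirming that a constitutive reporter with the same capsid labels striosomes.

If these tests pass, we will report putative GPe recipients. Claims about individual cells will require optogenetic recording with a cesium chloride internal solution, because potassium chloride can miss over half of the responses, probably owing to distal synapses. Any new pathway will need its own validation.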